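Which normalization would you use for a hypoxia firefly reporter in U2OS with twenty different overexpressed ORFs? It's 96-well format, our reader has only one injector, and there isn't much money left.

I'd cotransfect a constitutive Renilla plasmid and use homemade substrates in separate wells, which is cheap and needs only one injector.

1. Start with 40 ng reporter, 5 ng TK-Renilla and 50 ng ORF per well, in triplicate.
2. Lyse in 50 µl and transfer 20 µl into each of two white plates.
3. Add firefly reagent by multichannel and read promptly. For Renilla, inject fresh coelenterazine, about 2 to 5 µM in PBS.
4. Express ratios relative to empty vector on each plate, in normoxia and hypoxia.

Watch raw Renilla, since ORFs and hypoxia can shift it, and avoid the HIF-responsive PGK promoter. Confirm hits with an HRE-mutant reporter.

If you already have a lacZ plasmid and absorbance reader, beta-galactosidase with ONPG is cheaper still. Total protein won't correct for transfection efficiency.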